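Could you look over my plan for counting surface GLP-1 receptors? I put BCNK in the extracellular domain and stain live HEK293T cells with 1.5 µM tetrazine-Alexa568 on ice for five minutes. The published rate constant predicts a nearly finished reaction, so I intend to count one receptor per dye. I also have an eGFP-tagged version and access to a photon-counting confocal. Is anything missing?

Measure the labeled fraction, because it may be only a fifth. On cells, the reaction slows sharply after one or two minutes, defying solution predictions. Don't chase completion: longer, warmer or stronger staining pays progressively less, and higher doses risk damage.

Use your eGFP version. Obtain per-molecule brightness for eGFP and BCNK-reacted dye by fluorescence correlation spectroscopy at your imaging settings. Divide each membrane count rate by its brightness, then divide the eGFP number by 0.8 for dark molecules. The dye-to-eGFP ratio is your efficiency. Findings differ between laboratories, so trust your own measurement.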